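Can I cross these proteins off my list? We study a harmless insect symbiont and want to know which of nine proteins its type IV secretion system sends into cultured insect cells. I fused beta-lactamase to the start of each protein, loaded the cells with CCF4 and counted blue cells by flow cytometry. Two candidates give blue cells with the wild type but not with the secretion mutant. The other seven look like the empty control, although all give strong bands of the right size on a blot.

Keep all seven, marked as inconclusive, and rebuild them with beta-lactamase at the C-terminus.

Your design makes sense because type IV signals are usually C-terminal, yet some substrates travel efficiently only with the reporter on that end. A tag may hide a signal or upset folding or chaperone binding, and a blot reveals none of this. Your two hits cannot guide you either, since even proteins sharing a domain can prefer opposite ends.

Use the same promoter and backbone, remove each candidate's stop codon, and put one after the reporter. Confirm expression, then run both versions in wild type and mutant, with untreated cells and reporter alone to set background. Include a known substrate, and make sure its signal falls in the mutant, or your negatives mean little.

Score each version separately. Either one reproducibly above background, with a clear drop in the mutant, supports delivery. If both are expressed but negative, report "translocation not detected", with orientations and times.

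The evidence comes from very few CyaA fusions, so only your paired constructs can show how many candidates this recovers.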